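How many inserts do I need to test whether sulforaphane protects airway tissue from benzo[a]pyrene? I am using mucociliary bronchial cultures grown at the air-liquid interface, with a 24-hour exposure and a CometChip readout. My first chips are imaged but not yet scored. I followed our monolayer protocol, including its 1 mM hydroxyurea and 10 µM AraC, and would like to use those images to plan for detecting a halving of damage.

Titrate your inhibitors down before calculating sample size, aiming near 0.25 mM hydroxyurea and 2.5 µM AraC. You need them to turn adduct repair into visible breaks, but monolayer strength damages differentiated controls. That squeezes the response you hope to halve, and a window half as wide needs about four times the inserts.

Try hydroxyurea at 1, 0.5, 0.25, 0.125 and 0 mM, scaling AraC proportionally, underneath the tissue for the entire exposure. At each level, compare vehicle with about 0.57 µg/cm² benzo[a]pyrene on top. Take a level with clear separation, no inhibitor toxicity and controls around 20% tail DNA, or 30% at worst. Quarter strength has not been widely verified, so trust your own titration.

At that level, let d be half the benzo[a]pyrene increase and s the standard deviation between insert medians. You need roughly 16s²/d² inserts per group for 80% power at a two-sided 5% level. Include sulforaphane-only controls with identical inhibitors, and remember that fewer breaks could also mean less excision.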